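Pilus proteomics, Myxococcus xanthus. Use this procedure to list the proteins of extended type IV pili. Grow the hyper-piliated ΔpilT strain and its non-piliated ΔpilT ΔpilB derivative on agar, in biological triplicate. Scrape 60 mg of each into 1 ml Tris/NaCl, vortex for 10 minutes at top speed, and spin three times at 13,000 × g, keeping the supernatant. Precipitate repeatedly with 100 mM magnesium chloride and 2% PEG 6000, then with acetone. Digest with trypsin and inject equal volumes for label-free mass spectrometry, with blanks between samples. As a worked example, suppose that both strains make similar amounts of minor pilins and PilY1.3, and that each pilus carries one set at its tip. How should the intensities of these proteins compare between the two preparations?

Without PilB, minor pilins and PilY1.3 remain in priming complexes within the envelope, whereas ΔpilT cells carry them outside on fibres that cannot retract.

Scraping and vortexing could also release assembly machines. However, these span the peptidoglycan and are anchored in the membranes, and Tris/NaCl contains no detergent to extract them, so most should pellet with the cells. Magnesium and PEG can collect vesicles and fragments along with pili, but the control contains similar amounts of these proteins and reports that background. Leakage would have to rival the recovery of sheared tips to erase the difference, which is unlikely after three clearing spins and repeated precipitation.

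Acetone precipitation and tube surfaces may cause proportionally greater losses from the protein-poor control. This could inflate the ratio, but would also affect unrelated contaminants, which provide a baseline. Equal cell masses and injection volumes preserve the difference in yield, while blanks limit carryover.

The minor pilins and PilY1.3 should therefore be much more intense in the ΔpilT preparation, and low or undetected in ΔpilT ΔpilB, supporting their presence in extended pili. They will be far weaker than PilA, with roughly one set per thousands of subunits. Intensities should be compared without normalising the preparations to equal total signal.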